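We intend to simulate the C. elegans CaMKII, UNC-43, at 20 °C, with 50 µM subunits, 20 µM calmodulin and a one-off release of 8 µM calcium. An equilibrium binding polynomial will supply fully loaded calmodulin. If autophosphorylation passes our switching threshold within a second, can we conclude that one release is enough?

That claim would rest on a small, momentary supply behaving like a lasting reservoir. Where binding sites greatly outnumber ligands and some fill slowly, few molecules may ever complete their set, whatever the equilibrium curve suggests.

You have ten calmodulin sites per ion, on lobes with unequal speeds. Incomplete loading is probably why the equilibrium method can exceed kinetic predictions of CaMKII autophosphorylation about a hundredfold in monomer models. Counting only full calmodulin sounds conservative, but costs just severalfold. The gap for the worm protein is unknown, so I'd suspect a false crossing.

Before concluding anything, rerun with explicit on and off rates for each lobe, tracking nine occupancy states that can all bind kinase. Debit every bound ion from your 8 µM, and verify that full calmodulin never totals more than 2 µM. Say that the model supports a single-release switch only if this version also crosses the threshold over plausible pairing and calmodulin affinities.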